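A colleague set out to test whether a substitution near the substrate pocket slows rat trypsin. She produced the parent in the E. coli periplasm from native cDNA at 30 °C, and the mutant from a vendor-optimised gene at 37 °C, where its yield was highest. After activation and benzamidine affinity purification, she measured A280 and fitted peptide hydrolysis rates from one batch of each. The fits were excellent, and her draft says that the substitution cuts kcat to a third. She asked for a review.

The same hard-to-fold protease can differ severalfold in apparent kcat when made from different codons or at different temperatures. Both changed here along with the amino acid, so the draft's conclusion does not yet follow. Benzamidine selects molecules that bind, which need not all catalyse at full speed, and everything eluted contributes to A280. Similar melting temperatures would not settle the matter either.

The essential repair is to make the two proteins the same way.

1. Introduce the substitution into the native cDNA, leaving all other codons alone.
2. Prepare the parent at 30 °C and 37 °C, and select the temperature by specific activity. The more productive culture can give the poorer enzyme.
3. Produce both proteins at that temperature, with identical host, induction, activation and purification. If the mutant is scarce, grow more.
4. Repeat from separate cultures and compare the effect with the batch-to-batch range. An excellent fit can come from a bad batch.
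5. Titrate with a burst reagent such as p-nitrophenyl guanidinobenzoate. Use kcat = Vmax/[active sites], and give the active fraction, [active sites]/[total enzyme].
6. Should rates drop at high peptide concentrations, use v = Vmax/(1 + Km/[S] + [S]/Ki). Favour kcat/Km when Km lies near Ki or the top of the tested range.
7. Make the pair again at the other temperature and check that the mutant remains slower by a similar factor.

If she cannot repeat the work, the draft should present apparent constants and say that the substitution is confounded with gene version and temperature. No numerical adjustment can separate them. Support for this concern is narrow, coming from one related protease without replicate preparations or titrations, so faulty folding is only the likely explanation. Her mutant may really be slower, and the matched comparison will tell her.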